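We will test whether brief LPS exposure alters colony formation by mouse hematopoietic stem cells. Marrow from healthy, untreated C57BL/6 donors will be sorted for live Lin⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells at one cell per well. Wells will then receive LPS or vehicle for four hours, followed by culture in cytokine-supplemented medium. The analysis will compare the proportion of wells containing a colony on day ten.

CD201 selection misleads when cells are identified a few hours after a mouse receives LPS, because reduced expression mimics depletion. Such samples need the Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ gate, with CD201 scored separately. Here, selection precedes all exposure, and any later fall in CD201 cannot remove a cell from its well. The planned sort will therefore be used unchanged. Cloning efficiency will be calculated as colony-positive wells divided by seeded wells, and the two conditions will be compared as paired measurements within each donor.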